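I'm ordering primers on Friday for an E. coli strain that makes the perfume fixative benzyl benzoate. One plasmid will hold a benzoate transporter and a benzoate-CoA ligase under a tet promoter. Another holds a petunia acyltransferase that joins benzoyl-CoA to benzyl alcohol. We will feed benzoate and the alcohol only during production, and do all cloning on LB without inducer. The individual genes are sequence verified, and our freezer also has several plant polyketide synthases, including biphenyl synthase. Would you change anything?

Yes, I would put that biphenyl synthase on the transporter and ligase plasmid from the outset.

The pair alone may never give you a correct colony. Some expression escapes repression, and the yeast extract in LB carries traces of benzoate derivatives. E. coli has no pathway for benzoyl-CoA, so whatever forms is likely to accumulate at the expense of a small CoA supply. An outlet for the thioester can matter much more than keeping the assembly short.

First, go through your maps, intermediates included, and ask whether each plasmid allows uptake and activation without CoA release on the medium you will actually use.

Second, pick an outlet that works on those plates. Normally I would choose the next pathway enzyme, but your acyltransferase depends on an alcohol you will not be supplying during cloning. Biphenyl synthase uses the cell's own malonyl-CoA. It need not be fast, as it only has to clear a trace. It may divert some benzoyl-CoA in production, so watch for its product later.

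Third, clone the synthase into that same backbone no later than the step in which transporter and ligase meet.

Fourth, screen as you normally would. Nobody can give you a reliable colony number, but repeated failure of a synthase-free version calls for redesign rather than more sequencing. Stronger repression and defined medium are sensible options that remain untested.

Fifth, make sure the survivors have not simply lost a function. Measure benzoyl-CoA formation in lysates. Then grow the clones beside a matched strain lacking the transporter, from zero to 10 mM benzoate, both with and without inducer. A transporter by itself can slow growth severalfold at the top of that range, although your full construct may behave differently. Transporter-dependent inhibition without inducer indicates leak.

The evidence for this rescue is qualitative, and the CoA drain is a likely explanation rather than a measured one. For a check, plate the two-gene assembly on rich and defined media and compare how readily you recover intact clones.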